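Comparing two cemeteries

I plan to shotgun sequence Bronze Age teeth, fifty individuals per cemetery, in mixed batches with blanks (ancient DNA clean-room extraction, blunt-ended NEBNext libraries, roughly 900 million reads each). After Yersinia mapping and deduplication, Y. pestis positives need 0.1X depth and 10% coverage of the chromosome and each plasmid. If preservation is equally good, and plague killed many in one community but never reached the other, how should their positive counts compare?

The comparison depends on positives reflecting ancient infection, so modern Y. pestis DNA in the laboratory or reagents deserves consideration. To pass these thresholds, a contaminant would have to cover roughly 460 kb of the chromosome as well as part of all three plasmids. Stray PCR products could not do that, and Y. pestis genomic DNA is not an ordinary reagent contaminant. Contamination on that scale would also tend to appear in the blanks and, with mixed batches, in both cemeteries. It is very unlikely to create or erase a difference.

Related soil bacteria can contribute reads that map to conserved chromosomal regions. However, they would rarely supply enough coverage of pMT1 and pPCP1 as well, so requiring every plasmid is a strong safeguard. Many Bronze Age strains lack a stretch of pMT1 containing ymt, but roughly four fifths of that plasmid remains, comfortably above the 10% requirement.

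Sensitivity is the larger limitation. A depth of 0.1X over a 4.65 Mb chromosome takes roughly 8,000 to 10,000 unique fragments of 50 to 60 bp, or about one in 100,000 reads sequenced. That is attainable in well-preserved teeth from people who died with bacteria in their blood, although many true victims will retain too little. This lowers the count, but with many victims among fifty individuals it is unlikely to remove every positive.

The plague-affected cemetery should therefore give more positives, plausibly several, while the unaffected cemetery should give none. The positive count will be a minimum number of infections and will probably fall well below the number who died of plague.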